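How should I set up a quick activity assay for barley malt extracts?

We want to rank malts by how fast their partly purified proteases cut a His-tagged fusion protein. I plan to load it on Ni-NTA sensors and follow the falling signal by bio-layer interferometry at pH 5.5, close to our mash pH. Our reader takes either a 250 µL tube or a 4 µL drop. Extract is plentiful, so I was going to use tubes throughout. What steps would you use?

Do the last wash and the digestion in drops, even though you have extract to spare. At pH 5.5 the His tag grips nickel less firmly, and in a tube intact substrate can escape at a few percent per minute. That looks like cleavage and would flatter your weakest malts most. In a drop, net loss essentially stops, probably because released protein stays close enough to rebind. Cut fragments have no tag, so they still leave.

Use the same reaction buffer for the baseline, washes and extract dilutions, and shake at 2200 rpm.

1. Take a 30-second baseline in a 250 µL tube.
2. Saturate the sensor from a 4 µL drop of substrate. Try 14 µM for 60 seconds, and load equally for every malt.
3. Rinse off the excess for 60 seconds in a 250 µL tube. The signal will sag, and you need not wait for it to stop.
4. Move to a fresh 4 µL drop of buffer for 30 seconds. Expect a level trace once the transfer shift settles.
5. Replace it with 4 µL of diluted extract.
6. Fit the straight portion, from roughly 2 to 10 seconds. Activity in nm/s is −Δsignal/Δtime minus any blank rate measured in a drop.

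Never subtract the drift from step 3, because it does not carry over into drops. Dilute until rate is proportional to extract concentration, and expect some signal to remain after digestion, since the tagged stub stays bound. Leave out blocking proteins that the extract could digest.

Drop stability rests on limited evidence from one substrate family in high salt at room temperature, so confirm that buffer and inactivated extract stay nearly flat for your whole measurement. Keep each drop under about five minutes to limit evaporation. Chelators carried over from the malt could still strip the sensor, and if blanks keep falling, you need another capture chemistry.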